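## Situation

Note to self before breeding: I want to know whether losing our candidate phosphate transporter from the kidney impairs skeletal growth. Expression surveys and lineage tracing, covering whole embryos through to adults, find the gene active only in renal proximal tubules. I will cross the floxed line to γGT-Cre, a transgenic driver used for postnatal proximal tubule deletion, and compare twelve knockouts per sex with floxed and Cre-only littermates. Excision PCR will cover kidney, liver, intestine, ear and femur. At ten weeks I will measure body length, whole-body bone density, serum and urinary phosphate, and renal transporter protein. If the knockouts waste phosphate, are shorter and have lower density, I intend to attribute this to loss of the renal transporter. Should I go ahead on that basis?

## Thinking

Your attribution depends on where the gene is lost and what else travels with that loss, so begin at the fertilised egg. Every knockout inherits the floxed alleles and the Cre transgene. The loxP sites could weaken expression, while the transgene could disrupt its insertion site or stress tubules through Cre itself. Your floxed and Cre-only littermates cover those separate effects, provided the phenotype stands out against both.

As the embryo develops, the driver might act earlier or more widely than its usual description suggests. Deletion in cartilage, pituitary or intestine would ordinarily be a serious alternative explanation for a small mouse, and your PCR panel cannot sample every cell type. But removing a gene matters mainly where it is used. Your expression surveys and lineage tracing span embryos to adults and find activity only in proximal tubules, with the tracing arguing against even a transient earlier phase. Stray excision would therefore remove a silent gene. The floxed segment could conceivably contain an enhancer for a neighbour, but nothing here suggests it does. Unexpected germline excision should show up in your ear and other nonrenal samples.

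After birth, deletion may be incomplete, and other phosphate transporters may compensate. Both would shrink the effect, making a negative result harder to interpret without explaining away a positive one. Your renal protein measurement will show how much transporter remains.

By ten weeks, phosphate loss may have altered vitamin D, parathyroid hormone, appetite or general tubular health. These could all contribute to poor growth, but they would be downstream of the renal deletion, so your stated claim would hold. Whole-body density, if measured by projection, also reads lower in smaller bones. It may partly reflect the shortness, but you are asking about skeletal growth, which body length supports independently, and are not claiming a specific mineralisation defect.

Go ahead with the cross as designed. If the knockouts lose the protein, waste phosphate and are shorter with lower density than both control groups, I would be confident in attributing that to loss of the renal transporter.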